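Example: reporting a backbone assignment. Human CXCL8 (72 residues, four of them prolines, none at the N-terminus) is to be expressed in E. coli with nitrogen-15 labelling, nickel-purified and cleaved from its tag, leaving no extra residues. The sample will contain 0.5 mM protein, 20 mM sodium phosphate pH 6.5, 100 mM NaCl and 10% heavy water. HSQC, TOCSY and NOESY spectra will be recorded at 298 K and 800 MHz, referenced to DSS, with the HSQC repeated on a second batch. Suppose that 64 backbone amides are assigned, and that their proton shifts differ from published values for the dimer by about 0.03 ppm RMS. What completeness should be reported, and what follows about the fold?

Let's start with what we could possibly see. We have 72 residues, and the four prolines have no amide proton. The N-terminal amino group exchanges with water too quickly to give an HSQC peak, and there are no leftover tag residues to count. That leaves 67 observable backbone amides. CXCL8 forms a symmetric dimer, so both subunits give the same peaks and we count them once.

Could we be looking at the wrong species? CXCL8 needs two disulfides, and expression in E. coli doesn't guarantee them. But reduced or scrambled protein would move many amide protons by tenths of a ppm, and we have only 0.03 ppm RMS across nearly the whole chain. Could we have monomer instead? The dissociation constant is roughly micromolar, far below our 0.5 mM, so dimer should dominate. A largely monomeric sample would also show conspicuous changes in the first strand and the C-terminal helix. Neither worry holds up, and small differences in temperature, pH or salt can readily account for the remaining scatter.

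So we report 64 of 67 assignable backbone amides, or 95.5%, stating that the prolines and N-terminal residue are excluded and naming the three missing residues. That figure describes amide assignments, since we haven't assigned backbone carbons. The close shift agreement is strong evidence that our protein adopts the published native fold, consistent with the dimer, although it is not an independent structure determination.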